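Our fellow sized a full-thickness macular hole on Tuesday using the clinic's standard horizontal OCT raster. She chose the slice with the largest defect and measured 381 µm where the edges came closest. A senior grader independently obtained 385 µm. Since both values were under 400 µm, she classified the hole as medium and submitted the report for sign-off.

The readers agree, but they share the same scan direction. Minimum linear diameter is the waist in the widest meridian, which is near horizontal in only about a quarter of cases. Standard rasters run roughly 45 to 50 µm low, suggesting about 430 µm here. Amend the report to say that the horizontal raster reads 381 µm and the hole is probably large. Because that offset is approximate and may differ between devices, confirm it with about 24 centered radial sections, measuring the narrowest gap in the widest one.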